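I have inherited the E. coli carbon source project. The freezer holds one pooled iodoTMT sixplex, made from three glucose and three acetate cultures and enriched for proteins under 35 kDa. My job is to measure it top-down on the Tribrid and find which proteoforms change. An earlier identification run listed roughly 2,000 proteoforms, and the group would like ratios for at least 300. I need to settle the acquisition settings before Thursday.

Those 2,000 identifications tell me little about how many ratios I will get. My habit would be stepped HCD at 30/40/50%, but a whole protein needs far more energy to give up its reporters than to be sequenced. I could have confident matches and believable ratios while most labeled proteoforms lack a full set of channels.

I should multiply identifications by the cysteine-containing share, probably 0.4, and then by reporter completeness. With stepping, 2,000 × 0.4 × 0.25 leaves only 200.

Instead, I will fragment each precursor twice, with CID at 25% normalized energy for sequence and HCD at 80% for reporters. Allowing for about 30% fewer identifications, I get 1,400 × 0.4 × 0.6, or around 340. That barely clears the target, because even this leaves two in five labeled proteoforms incomplete.

I will use a 2 m/z window and stepped FAIMS voltages, then retain cysteine-containing hits with six reporters. The energies are only starting points, so my first injection will measure actual completeness to replace that 0.6.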